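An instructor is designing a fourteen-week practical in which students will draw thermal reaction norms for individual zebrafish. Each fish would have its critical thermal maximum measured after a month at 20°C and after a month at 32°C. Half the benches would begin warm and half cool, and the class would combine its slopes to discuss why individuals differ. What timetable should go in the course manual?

Pooling opposite orders cannot cancel a shift confined to one temperature. Warm-first killifish read about 1°C higher after a cold month, with no detectable warm difference. If zebrafish lose warm acclimation slowly, they could carry a similar offset, d.

Cool-first rises then equal W − C, warm-first rises equal W − (C + d), and pooling gives W − C − d/2, adding d²/4 to the variance.

Before term, estimate d by testing 15 warm-first fish alongside 15 matched fish kept cool. Unless its confidence interval excludes a meaningful offset, try eight cool weeks, then four warm, for every bench.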